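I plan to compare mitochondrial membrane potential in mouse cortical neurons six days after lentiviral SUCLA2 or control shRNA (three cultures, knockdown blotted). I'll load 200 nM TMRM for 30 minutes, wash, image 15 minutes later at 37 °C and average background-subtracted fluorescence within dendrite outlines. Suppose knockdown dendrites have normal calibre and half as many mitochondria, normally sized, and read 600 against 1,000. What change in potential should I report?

Averaging within a dendrite outline combines the brightness of each mitochondrion with the fraction of the outline that mitochondria occupy. Suppose you reported a 40% loss of potential and it proved wrong. The blot would have confirmed knockdown, the three cultures would have agreed, and even an FCCP control would have collapsed the signal properly. None of them would see the error, which enters when you average over the outline.

Here that effect is large enough to explain the whole drop. With normal calibre and half as many normally sized mitochondria, unchanged potential predicts about 500 against 1,000 if all the signal is mitochondrial. Your 600 would then mean 20% more signal per mitochondrion, or roughly 5 mV of hyperpolarisation at 61 mV per tenfold change. However, subtracting extracellular background leaves cytosolic and nonspecifically bound dye. If these contribute 200 of the control's 1,000, halving the remaining 800 gives exactly 600 with no change in potential.

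The loading also limits that conversion. At 200 nM, TMRM can self-quench in the matrix, so brightness need not follow potential proportionally, and 15 minutes after washing the dye is still redistributing. This could easily obscure a difference of 20% per mitochondrion, and could hide a larger one.

I would report no estimate of potential change from these data. You have 40% less dendritic TMRM fluorescence alongside 50% fewer mitochondria, which is compatible with unchanged potential and gives no evidence of depolarisation. To measure it, equilibrate with roughly 5 to 20 nM TMRM and keep it in the bath, segment mitochondria using a potential-independent marker such as matrix-targeted GFP, and compare their intensity with that of nearby cytosol. Finish with FCCP to establish the depolarised baseline, and report mitochondrial density as a separate finding.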